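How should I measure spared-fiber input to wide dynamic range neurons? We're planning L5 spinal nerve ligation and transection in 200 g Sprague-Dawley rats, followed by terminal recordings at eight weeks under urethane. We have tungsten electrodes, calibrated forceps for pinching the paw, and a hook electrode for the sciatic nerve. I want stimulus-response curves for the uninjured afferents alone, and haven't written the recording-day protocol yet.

Both of your stimuli reach tissue that the cut nerve used to supply, so they are selective only while it stays away. Injured peripheral nerves tend to grow back toward their old territory, and an obstacle needn't stop them.

In this model, L5 can bypass the tie, carrying impulses from the sciatic nerve by two weeks and from the paw by about four. At eight weeks, hook and forceps may both recruit it, and your curves would give the uninjured fibers too much credit. I would run the day like this.

Begin by examining the underside of the ligature through a dissecting microscope. The bypass is translucent at first and whitens with age, and an intact knot doesn't exclude it. Collect a first set of curves, then free the stump, cut it and every new strand at the old injury site, and collect a second set. Report both, because re-cutting can remove nearly all spontaneous L5 activity, and part of any difference may reflect changed dorsal horn excitability.

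Leave the destructive check until the end. Record from centrally cut L5 dorsal root filaments, 30–50 µm thick, covering most of the root, while stimulating the sciatic nerve. Accept the second set as spared input only if none responds.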